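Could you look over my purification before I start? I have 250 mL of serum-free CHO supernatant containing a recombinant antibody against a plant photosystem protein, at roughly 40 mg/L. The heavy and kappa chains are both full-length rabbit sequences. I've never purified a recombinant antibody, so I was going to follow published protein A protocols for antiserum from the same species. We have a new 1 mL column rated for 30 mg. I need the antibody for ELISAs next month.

The usual approach is to borrow the resin used for serum, and its flaw is that serum may contain several subclasses with different preferences. That is a concern with flying foxes, whose serum favours protein G even though recombinant black flying fox IgG1 also purifies on protein A. In such cases, you choose from the construct's subclass and Fc contact residues.

Your chains, however, are rabbit. Rabbits have only one IgG subclass, and it binds protein A strongly. The antiserum protocols therefore describe the same kind of Fc that you have expressed. You need no alignment or resin comparison, and can go ahead as planned.

1. Centrifuge and filter the supernatant, check that its pH is near neutral, and save a sample. You have about 10 mg of antibody, comfortably below capacity.
2. Equilibrate the column with ten volumes of PBS. Load at the manufacturer's recommended rate and retain the flow-through.
3. Wash with PBS until absorbance at 280 nm returns to baseline.
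4. Elute with 100 mM glycine, pH 3.0, collecting 1 mL fractions into tubes containing 100 µL of 1 M Tris, pH 8.0. Mix immediately and confirm that the pH is near neutral.
5. Pool the protein peak and exchange it into PBS. Estimate the concentration in mg/mL by dividing absorbance at 280 nm, for a 1 cm path, by 1.4.
6. Run the load, flow-through and eluate on a reducing gel. Expect product bands near 50 and 25 kDa. Judge capture by the heavy chain, using a blot if it is faint, because cells often secrete spare light chain.
7. Check by size exclusion for one main peak at the position expected for IgG.
8. Titrate the product against your plant antigen with an anti-rabbit IgG secondary, including wells without antigen, and store it in aliquots.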